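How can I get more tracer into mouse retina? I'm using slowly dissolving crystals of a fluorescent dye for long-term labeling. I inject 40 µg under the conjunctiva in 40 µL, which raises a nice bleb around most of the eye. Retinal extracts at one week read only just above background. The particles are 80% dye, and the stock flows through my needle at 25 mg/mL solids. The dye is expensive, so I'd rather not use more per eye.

The usual approach is to raise a broad bleb for maximum scleral contact, but that overlooks the conjunctival vessels and lymphatics it also reaches. They may carry off more dye than the extra area gains you. With slowly dissolving particles, a compact deposit can give severalfold higher retinal levels from the same mass.

Try your stock undiluted. The volume you need is dose/(dye fraction × solids concentration), or 40 µg/(0.8 × 25 µg/µL) = 2 µL. Use a microsyringe with little dead space, resuspend just before loading, and assay a few shots into tubes. If they vary, increase the volume only until they agree. Inject posteriorly and write down any backflow.

Support for this is slim, the mechanism is unproven, and your dye may behave differently. Run 2 and 40 µL side by side, with extra saline as the only difference. If you can, also extract the injection site immediately and at later times. Dye missing from the outset points to reflux or underdosing, whereas a steeper decline points to faster clearance.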